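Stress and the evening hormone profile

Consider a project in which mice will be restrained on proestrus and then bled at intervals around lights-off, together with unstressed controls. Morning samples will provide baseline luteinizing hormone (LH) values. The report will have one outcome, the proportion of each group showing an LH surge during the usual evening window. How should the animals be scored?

Serial LH is sufficient here. Whole-oviduct searches become necessary when flat LH and empty ampullae are used to claim failed ovulation, because an occasional stressed mouse has oocytes further along the tube. This project asks only about the evening surge, and no oocyte's position could alter that answer. Set a threshold, such as the mean proestrous morning LH plus three standard deviations, and count the mice that exceed it during the window. Compare the groups and report the result as the proportion with a detected evening surge.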